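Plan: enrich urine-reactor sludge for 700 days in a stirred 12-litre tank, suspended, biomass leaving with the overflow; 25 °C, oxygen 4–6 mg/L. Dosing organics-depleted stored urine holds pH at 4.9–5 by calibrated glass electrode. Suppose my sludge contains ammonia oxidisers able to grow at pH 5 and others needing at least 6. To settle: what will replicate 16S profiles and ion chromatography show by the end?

I'm relying on selection by washout, which works best for freely suspended cells that all experience the measured pH. Sludge forms flocs, so could acid-sensitive oxidisers shelter in near-neutral interiors? They would need a sustained tenfold drop in proton concentration. Yet ammonia oxidation produces acid, making an active floc's interior more acidic if anything. Stored urine has little urea left to generate local alkali, and low organics with ample oxygen leave little scope for denitrification. Stirring and the lack of retention also give large granules no advantage, so sheltering looks negligible.

I also notice that ordinary nitrogen accounting assumes that nitrite stays dissolved and that nitrate is made biologically. At pH 5, roughly 2% of nitrite is nitrous acid, which in concentrated urine can suppress nitrite oxidisers and decompose into nitrate and nitrogen oxide gases. That will leave a modest gap in the balance and make interruptions to feeding or aeration risky, but it should reinforce selection for tolerant cells.

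Finally, the urine supplies about one equivalent of alkalinity per ammonia, while oxidation releases two protons, so only about half can be converted.

By day 700, I expect the replicate 16S profiles to show acid-tolerant oxidisers dominating the ammonia-oxidising community, alongside heterotrophs, with those needing pH 6 washed out to trace levels or below detection. Ion chromatography should show roughly half the nitrogen remaining as ammonium and most of the rest as nitrite, with some nitrate. That would reflect real growth at pH 5.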